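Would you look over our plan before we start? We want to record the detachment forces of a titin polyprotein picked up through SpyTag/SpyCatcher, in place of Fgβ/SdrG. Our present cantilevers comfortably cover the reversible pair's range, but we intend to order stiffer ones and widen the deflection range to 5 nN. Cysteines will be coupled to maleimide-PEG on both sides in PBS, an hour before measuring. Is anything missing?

You are upgrading one link and assuming that the others stay as strong as before. Yet the old link also acted as a release, letting the others experience load without breaking. Parts that strengthen through such experience lose that opportunity when the release is removed.

For you, this concerns the two maleimide-thiol attachments. Repeated Fgβ/SdrG pulls probably convert them, by force-assisted hydrolysis, from a weaker closed ring to a stronger open form. A SpyCatcher tether is pulled straight to rupture while they are still fresh. You would be giving up force resolution on your titin peaks to accommodate forces that are unlikely to arrive.

I would hold the order. Expect the covalent maximum to fall below the roughly 2 nN that you can reach reversibly, so your current cantilevers and range should suffice. Confirm this with a short run, keeping only single titin sawtooth patterns and noting the median and upper percentiles of detachment.

If you actually need the highest forces, stay with Fgβ/SdrG. If you need covalent pickup as well, consider a different anchor chemistry at both ends, and test its reach before buying anything.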